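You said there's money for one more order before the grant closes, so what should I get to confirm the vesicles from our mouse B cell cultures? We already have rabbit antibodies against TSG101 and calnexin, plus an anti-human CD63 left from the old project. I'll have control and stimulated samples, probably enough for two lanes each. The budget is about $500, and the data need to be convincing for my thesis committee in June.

Get a rabbit monoclonal against CD9, validated for western blots on mouse samples, usually $300 to $450. It supplies your missing membrane marker and uses your existing secondary. CD81 works when LPS is present, but vesicles from splenic B cells kept in IL-4 alone can carry too little CD81 or CD63 to blot, so CD9 is safer if your controls lack LPS. Your anti-human CD63 is unlikely to recognize mouse anyway.

Run one lane per sample reduced, cutting the membrane for calnexin (90 kDa) and TSG101 (45 kDa). Use the other for CD9 (about 22 to 27 kDa), nonreduced if the datasheet specifies. Include cell lysate and processed medium controls, since serum can contribute CD9, and test all three antibodies on lysate first. Other stimuli or culture lengths may shift the markers, so try CD9 early on a pilot prep from each group.

Put any remainder toward negative stain electron microscopy or particle tracking at a core, saving a few microliters of each prep. Pictures alongside those markers should make a convincing case. Book now, since the grant may only cover work completed before it closes.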